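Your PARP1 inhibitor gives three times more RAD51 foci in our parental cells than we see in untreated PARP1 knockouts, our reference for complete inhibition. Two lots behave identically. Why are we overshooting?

You're probably seeing PARP trapping, which a knockout cannot mimic. Inhibited PARP1 stays bound to damaged DNA and obstructs replication forks, driving RAD51 recruitment. Knockouts have no PARP1 to trap, so they don't set a ceiling.

To check, run a dose response in both lines with vehicle controls, scoring foci at about 24 hours in EdU-positive cells, since S/G2 accumulation also raises counts. If the knockouts barely respond, the excess depends on PARP1, and increased chromatin-bound PARP1 would support trapping. Keep inhibitor in the fractionation buffers. If they do respond, suspect PARP2 inhibition or another target, and lower the dose or deplete PARP2.

To establish complete inhibition, measure loss of PAR after a brief peroxide pulse. Veliparib is a useful comparator with much weaker trapping.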